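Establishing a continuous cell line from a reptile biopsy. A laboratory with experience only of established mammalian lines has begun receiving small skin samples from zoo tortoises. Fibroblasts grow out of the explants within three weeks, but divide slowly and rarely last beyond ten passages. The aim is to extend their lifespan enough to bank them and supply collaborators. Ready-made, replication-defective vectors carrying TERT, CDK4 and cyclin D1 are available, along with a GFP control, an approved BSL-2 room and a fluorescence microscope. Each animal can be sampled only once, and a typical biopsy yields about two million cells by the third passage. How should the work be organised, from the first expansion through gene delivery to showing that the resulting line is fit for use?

Bank primary cells first, optimise delivery with GFP, and only then attempt immortalisation, since each biopsy is irreplaceable.

1. Expand at about 28 to 30°C in the medium that supported outgrowth, splitting 1:2. Test for mycoplasma and keep the explants for further harvests.
2. By passage three, freeze four vials of about 300,000 cells in 10% DMSO, and test thaw one.
3. At BSL-2, try GFP at MOIs of 2, 10 and 30, with and without 4 µg/mL polybrene, reading at day five. Retroviral and lentiviral vectors can work poorly in cool cultures, so infect at 37°C for 12 to 20 hours, then refeed and return to the growth temperature. Check the benefit and heat tolerance with unwarmed and vector-free wells. If expression is still poor, try spinoculation, another promoter or transposon electroporation.
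4. Using the best conditions, compare all three genes together, TERT alone, GFP and untreated cells. The combination is the best bet, especially with CDK4 R24C, while TERT alone may alter the cells less.
5. Maintain independent pools, record cumulative population doublings and freeze regularly. Growth to two or three times the controls' lifespan supports extension, but reserve "continuous" for sustained growth over roughly 100 doublings, and still watch for late senescence.
6. Confirm species, donor identity, transgene expression, sterility and recovery after thawing. Compare karyotype, contact inhibition and the collaborators' intended assay with the primary cells.
7. Create master and working banks, documenting the absence of replication-competent vector. Check zoo agreements and CITES requirements before shipping.

Allow six to twelve months, longer to show continuous growth, and develop the method on the least precious sample.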